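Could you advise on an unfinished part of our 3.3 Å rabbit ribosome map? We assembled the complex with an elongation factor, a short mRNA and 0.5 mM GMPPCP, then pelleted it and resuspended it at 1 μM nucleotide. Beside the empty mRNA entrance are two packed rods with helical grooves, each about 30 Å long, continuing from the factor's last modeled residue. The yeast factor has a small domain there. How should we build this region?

Build it as protein. Leftover assembly nucleotide is the first candidate when a vacant RNA site holds an isolated feature of about 0.5 kDa, even after pelleting and dilution. Your feature contains two helices and joins the factor's chain, so GMPPCP cannot account for it.

Align the rabbit and yeast sequences to confirm that the domain is conserved. If it is, dock the yeast domain, substitute the rabbit residues and connect the backbone. Otherwise, trace the helices directly. Refine against one half-map, validate against the other, and leave out any loops you cannot see.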